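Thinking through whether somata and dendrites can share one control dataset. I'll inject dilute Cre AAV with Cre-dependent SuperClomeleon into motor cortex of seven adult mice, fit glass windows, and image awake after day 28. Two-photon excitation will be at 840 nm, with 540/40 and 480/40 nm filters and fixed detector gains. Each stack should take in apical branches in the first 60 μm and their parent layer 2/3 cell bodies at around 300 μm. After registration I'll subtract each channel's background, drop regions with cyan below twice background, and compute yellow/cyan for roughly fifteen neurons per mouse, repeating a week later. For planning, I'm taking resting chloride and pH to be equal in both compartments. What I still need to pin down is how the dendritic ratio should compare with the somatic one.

Let's start at the sensor and follow the light out. With chloride and pH equal, both compartments emit the same yellow/cyan ratio. The two fluorophores are on one molecule, so a thin dendrite gives less light without changing the proportion. Any difference has to arise on the way to the final number.

Our somatic light crosses about 250 μm more tissue, and cyan scatters more than yellow, which could raise the somatic ratio and mimic lower chloride. Between 480 and 540 nm, the scattering coefficient differs by roughly 15%. That would matter if we collected only unscattered photons, but in two-photon imaging the excitation spot defines position, and scattered emission still counts when it reaches the detector. Scattering is mostly forward, and 300 μm is less than the roughly half millimetre or more needed to randomise direction. We should therefore lose only a few percent more cyan than yellow. Haemoglobin also absorbs more around 540 than 480 nm, giving a similarly modest push the other way. For scale, doubling resting chloride would change the ratio by very roughly 15–25%, so the net depth effect should be small beside that.

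We might also worry that dim dendrites are sensitive to background subtraction. At our cutoff, a 10% error in cyan background gives about a 10% error in the ratio, but that shrinks quickly in brighter regions and partly cancels if both channels err together. Sparse labelling keeps neuropil contamination low, so with background measured at each depth we mainly get extra scatter.

We should expect dendritic and somatic ratios to be about equal, with a dendrite-to-soma quotient near 1 in both sessions and noisier dendritic values. One control dataset is reasonable for planning. We can keep the compartment and depth labels, since the paired measurements will show any small offset without extra imaging.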